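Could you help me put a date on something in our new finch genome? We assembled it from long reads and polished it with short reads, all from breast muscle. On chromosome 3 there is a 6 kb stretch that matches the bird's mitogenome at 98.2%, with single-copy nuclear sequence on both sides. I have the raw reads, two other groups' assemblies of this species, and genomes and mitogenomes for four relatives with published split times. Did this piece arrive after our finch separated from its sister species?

Hold off on a date until you know that the 98.2% belongs to the chromosome. Muscle yields abundant mitochondrial reads, and assembly or polishing can apparently substitute their bases into a nuclear insertion (NUMT) while leaving it correctly placed. A copy that is really 90% identical can then read 98% and look about five times too young. That mechanism is inferred, and most loci are unaffected, so test yours as follows.

1. Use the flanks to find the locus in all six other genomes. Score an absence only where the flanks join without the insert.

2. Align each copy to the same finch mitogenome, concatenated twice to allow for circularity, and compare identities. This step matters most, because presence alone says nothing about the interior bases. Orthologues should score almost equally. If yours is several points higher, distrust it.

3. Settle any disagreement by rebuilding the insert from raw long reads anchored in the flanks. Without corroboration, report the identity as unverified and the insertion as possibly much older than it appears.

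4. Bracket the age. Sharing with the sister species puts the insertion before the split, while clean empty sites suggest it came afterwards. Consult several genomes, since introgression and misassembly can mislead.

5. Date the corroborated sequence using alignments over 150 bp, without the control region. If it is above 80% identity and under about 10 million years old, reconstruct the clade's ancestral mitogenome, of age T. Where ancestor and modern mitogenome differ, find the fraction f of sites at which the NUMT has the modern base. The age is (1 − f) × T. For an older insertion, divide its Kimura distance from the mitogenome by the sum of the mitochondrial and nuclear rates. Use an avian nuclear rate, and obtain the segment's mitochondrial rate by averaging distance over twice the split time across species pairs.

6. Compare the result with your bracket and the NUMT's position in a mitochondrial tree, and report a range.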